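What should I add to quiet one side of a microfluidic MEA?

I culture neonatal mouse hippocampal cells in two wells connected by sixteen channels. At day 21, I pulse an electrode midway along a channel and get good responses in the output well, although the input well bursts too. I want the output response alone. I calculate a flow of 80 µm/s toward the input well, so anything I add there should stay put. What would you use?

Use CPP together with CNQX in the input well, starting both at 50 µM. Those bursts arise when spikes run backward and spread through glutamatergic synapses. Blocking the receptors stops the spread and leaves your channel axons excitable.

You may be tempted by TTX, but your 80 µm/s may not describe a channel full of axons. Even with flow of that order on paper, TTX can leave you with only about a tenth of your evoked responses. Normal spontaneous firing in the output well won't rule this out, since that network fires by itself. The likely explanation is drug reaching the stimulation site, though direct proof is lacking, as is evidence on lower doses or more distant electrodes.

To check the antagonists on your chip, run identical pulse trains at baseline, after a drug-free medium swap, and after dosing. Skip the first 20 minutes after pipetting, and keep the output side 2 mm higher, judging by height rather than volume. In the 10–300 ms window, input responses should collapse while output responses stay roughly intact. Stray input spikes are expected, but a shrinking output response means you should investigate leakage.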